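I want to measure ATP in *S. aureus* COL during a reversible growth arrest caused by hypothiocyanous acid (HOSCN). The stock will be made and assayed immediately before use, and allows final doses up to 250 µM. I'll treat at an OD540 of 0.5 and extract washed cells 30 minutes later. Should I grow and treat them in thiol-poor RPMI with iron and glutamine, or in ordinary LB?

Decay in storage is what people usually ask about with HOSCN, but you are making and measuring it on the spot.

What matters more is that you have a ceiling on dose and are choosing the surroundings by their composition. Surroundings can affect both a chemical and its target, so the option that looks best on paper may put the effective dose out of reach. That option here is RPMI, where your whole range falls short. You would be measuring growing cells, and might report that ATP holds steady during arrest.

Use LB. You'd think that rich broth would mop up the oxidant, yet COL pauses there for about an hour at 135 µM and two hours at 250 µM, then recovers. In supplemented RPMI it grows almost undisturbed at 250 µM. This is unexplained, and shouldn't be extended to other strains or oxidants untested.

Try 0, 135, 175 and 250 µM in three LB cultures, with equal added volumes, and track OD for four hours. Take a dose that holds growth past your extraction without reducing viable counts, which should be around 175 µM.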